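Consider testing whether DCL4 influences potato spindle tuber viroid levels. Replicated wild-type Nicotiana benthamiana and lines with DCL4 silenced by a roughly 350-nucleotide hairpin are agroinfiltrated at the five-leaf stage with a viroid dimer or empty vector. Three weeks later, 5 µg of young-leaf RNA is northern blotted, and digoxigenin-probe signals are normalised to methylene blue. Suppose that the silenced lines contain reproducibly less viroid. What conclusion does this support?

A hairpin transcript is diced into small RNAs that guide Argonaute proteins to complementary sequences, in this case lowering DCL4 mRNA. The infiltrated dimer launches a viroid infection that then replicates and spreads on its own. Viroid in young leaves therefore reflects systemic accumulation, and methylene blue staining corrects for the amount of RNA loaded.

Could the hairpin's small RNAs happen to attack the viroid directly? A 350-nucleotide hairpin offers about 330 different 21-nucleotide windows, and the viroid has about 360 positions on each strand. That gives a few hundred thousand comparisons against roughly four trillion possible sequences, so the chance of a perfect match is of the order of one in ten million. Allowing a few mismatches raises this considerably but still leaves it small, and efficient cleavage in plants needs extensive pairing. The mature viroid's tightly folded rod is also a poor target. Chance matching is not a credible explanation for the reduction.

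The result supports the conclusion that normal DCL4 activity favours viroid accumulation, since reducing it lowers the viroid level in young leaves at three weeks. This is the opposite of what would be expected if DCL4 were simply the main defence against the viroid. One possible mechanism is that DCL4 competes for viroid RNA with DCL2 and DCL3, whose processing restricts infection more effectively, although the blot alone does not establish how the effect arises.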